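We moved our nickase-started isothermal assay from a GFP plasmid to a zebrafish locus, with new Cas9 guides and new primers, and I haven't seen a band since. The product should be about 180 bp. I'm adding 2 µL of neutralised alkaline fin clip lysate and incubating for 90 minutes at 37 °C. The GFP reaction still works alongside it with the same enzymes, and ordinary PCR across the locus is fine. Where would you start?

I'd start with the template. Alkaline lysis, especially with heat, leaves genomic DNA largely single-stranded even after neutralisation. That suits PCR, but Cas9 needs a double-stranded target and PAM.

Purify a PCR product spanning both guide sites with at least 50 bp to spare on each side. Run about a million copies alone and with 2 µL of lysate, and do the same with the GFP plasmid at matched copy number. Include 20 to 50 ng of column-purified, unboiled fin DNA and a no-template control. That separates three likely causes.

1. If the PCR product works with and without lysate, you have too little usable template. Switch to a proteinase K digest and column cleanup, and run a dilution series to find your detection limit. A nanogram of zebrafish DNA holds only about 600 copies, against roughly 200 million for a plasmid, so your usual control may be flattering the assay.

2. If GFP works but the clean PCR product fails, suspect the new design. With H840A, the PAMs should face outwards, and each primer should pair with the released non-target strand and extend inwards. Its 3′ overhang beyond the protospacer should have a Tm above 50 °C on its own, so lengthen it if needed, especially in AT-rich sequence. Bound Cas9 appears to stop Klenow arriving from the other site, leaving first-round strands only that overhang to pair with. Compare the nicking site orientation in the tails with your GFP primers, then test each guide separately for nicking on a denaturing gel. Sequence the PCR product too, since zebrafish often differ from the reference and one PAM or seed variant can disable a guide.

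3. If adding lysate kills either reaction, you have inhibition. Try 0.5 µL or a tenfold dilution, though purification is better because it preserves copy number.

If even the diluted GFP fails, work on sensitivity first. Preincubate the DNA with the loaded nickases for 20 minutes, titrate the primers and sample at 90 and 150 minutes.

Should purified genomic DNA remain negative while the PCR product works, 10 to 15 PCR cycles beforehand can keep you going while you screen another guide pair.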